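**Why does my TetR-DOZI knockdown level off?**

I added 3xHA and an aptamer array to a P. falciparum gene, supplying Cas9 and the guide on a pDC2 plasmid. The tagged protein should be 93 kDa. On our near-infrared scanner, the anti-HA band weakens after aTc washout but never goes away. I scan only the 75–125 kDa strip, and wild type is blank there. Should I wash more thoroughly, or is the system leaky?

**Best answer**

First establish that the leftover band is your protein. Look for an HA tag on Cas9 in your plasmid map. That version can stay expressed after selection ends, and aTc withdrawal won't repress it. It runs at about 168 kDa, outside your strip, and can also produce a band at about 95 kDa. Wild type never received Cas9, so its blank lane can't exclude this. If the two proteins start equally bright and run together, perfect knockdown reads as 50%.

Repeat with four stage-matched lanes: wild type, your line with aTc, your line without it, and parasites expressing that Cas9 with nothing else HA-tagged. Give the gel extra running time and scan all of it. The last lane only counts if its 168 kDa band is visible.

Quantify the band that responds to aTc and is absent from both controls. If it merges with a shared band, switch to a target-specific antibody or a clone shown to lack Cas9.

The evidence that the smaller species is a Cas9 fragment is indirect, so let your own controls decide.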